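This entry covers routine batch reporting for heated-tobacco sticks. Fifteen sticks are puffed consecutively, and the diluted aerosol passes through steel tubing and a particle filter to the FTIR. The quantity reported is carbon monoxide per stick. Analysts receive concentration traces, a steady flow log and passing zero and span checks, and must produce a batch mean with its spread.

Condensate in a sampling path can absorb nicotine, making later sticks read low and late, which is why online nicotine work favours the earliest sticks. Carbon monoxide is not appreciably retained, so proceed normally.

1. Keep all fifteen sticks, because deposits do not hold back this gas.
2. Multiply each integrated, background-corrected mass concentration by total diluted flow, matching temperature and pressure so that the volumes agree.
3. Report the overall mean and standard deviation, because using only early sticks would waste valid replicates.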